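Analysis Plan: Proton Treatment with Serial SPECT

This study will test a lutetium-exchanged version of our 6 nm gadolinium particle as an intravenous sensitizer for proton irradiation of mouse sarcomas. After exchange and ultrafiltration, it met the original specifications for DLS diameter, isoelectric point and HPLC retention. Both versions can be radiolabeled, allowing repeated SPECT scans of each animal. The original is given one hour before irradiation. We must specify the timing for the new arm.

Routine specifications can match despite a 1–2 nm size shift that slows renal filtration, because DLS mainly reports the largest particles. We will therefore compare diameters by Taylor dispersion and leave the interval open regardless of the result.

At least three mice per version will receive the treatment dose and be scanned at 1, 4 and 24 hours and 7 days, with tissue metal assays for confirmation. Each interval will require sustained tumor content alongside diminished blood and surrounding tissue levels. Peak uptake alone will not qualify, since circulating particles may sensitize healthy tissue.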